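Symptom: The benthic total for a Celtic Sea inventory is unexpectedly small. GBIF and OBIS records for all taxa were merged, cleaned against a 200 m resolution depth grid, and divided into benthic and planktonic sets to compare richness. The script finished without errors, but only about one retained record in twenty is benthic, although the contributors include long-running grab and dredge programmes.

Bottom samples lie on the very boundary that separates possible depths from impossible ones, so minor mismatches can push them across it. If your script deletes records beneath their pixel, about half of those with depths may have gone, predominantly from the shelf.

1. Reload the original table. Give depthless records a zone by position, mark them, and retain them for overall richness.
2. Remove entries deeper than 500 m that plot shoreward of that contour. Log this usually tiny loss on its own line.
3. Find d = sampled depth − grid depth, using positive depths, and take t from reported depth accuracy. Assign benthic for |d| ≤ t and planktonic for d < −t. Hold back d > t without deleting it. Log this count and unmatched coastal points separately.
4. Group held records by station and source. Small offsets suggest grid resolution, while large or constant ones suggest metadata faults.

This pattern does not appear consistently everywhere, so confirm it by locating your grab samples. Try several tolerances, without assuming that a wider one will rescue most records.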